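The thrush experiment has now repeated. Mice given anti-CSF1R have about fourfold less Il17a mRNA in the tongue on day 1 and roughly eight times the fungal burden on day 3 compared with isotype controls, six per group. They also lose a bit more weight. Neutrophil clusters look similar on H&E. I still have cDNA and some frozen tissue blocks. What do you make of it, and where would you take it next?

My best bet is that you have removed Langerin+ dendritic cells, which trigger early IL-17 production through IL-1β, IL-6 and IL-23, and that losing this weakens fungal control. In the acutely infected tongue, about four days of anti-CSF1R largely removes them, while CD11c+ MHCII+ macrophage-like cells stay near control numbers. Longer dosing may differ, and surviving cells might be impaired. The repeat makes the phenotype credible and the weight loss fits, but you haven't yet shown that low IL-17 causes it. Similar neutrophil clusters are compatible with this, since IL-17 also drives epithelial antimicrobial defenses, though H&E says little about neutrophil function.

I would go in this order:

- Run Cd207 (Langerin), Il23a, Il1b, Il6, Il22, Defb3, S100a8 and Cxcl1 on the cDNA. Low upstream cytokines would favor failed induction, while normal levels would point toward fewer or less responsive lymphocytes, though other sources can mask a dendritic cell deficit.
- Stain the blocks for Langerin, F4/80 or Iba1, Ly6G and CD3, plus PAS, to confirm tongue depletion and measure neutrophils relative to fungal invasion. Judge depletion by epithelial Langerin+ cells, since surviving macrophages don't mean treatment failed.
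- In the next cohort, count IL-17-producing γδ T cells, αβ T cells and innate lymphoid cells, plus Langerin+ dendritic cells, macrophages and monocytes, on day 1, with fungal burden and uninfected controls.
- Give recombinant IL-17A or vehicle to both antibody groups from the time of infection, using Defb3 to confirm activity.

The rescue is the most informative experiment. If Defb3 recovers but burden stays high, turn to IL-22 and direct killing by phagocytes.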